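Surface plasmon resonance is meant to confirm that two proteins bind, by flowing one over a chip carrying the other. Yet a true partner can register nothing when its molecules are paired up, probably because the docking surface faces inward. Separate the pairs with a brief acid pulse, and binding can appear.

Microbiologists have a related difficulty when staining bacteria to see whether a protein reaches the surface. One amino acid substitution can abolish the signal, although the protein arrives and works, probably in a shape that hides it from the antibody. Staining an added tag can reveal it.

In each case, an apparently absent target seems merely to be inaccessible. One remedy opens up the site, and the other uses a different site.

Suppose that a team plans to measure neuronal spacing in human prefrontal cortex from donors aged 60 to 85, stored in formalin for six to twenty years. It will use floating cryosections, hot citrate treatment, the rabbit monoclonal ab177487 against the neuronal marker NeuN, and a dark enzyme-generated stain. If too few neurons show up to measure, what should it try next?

Here too, everything hangs on one molecular contact, and blocking it would erase the signal while leaving the target. Years of formalin crosslinks may do what pairing or refolding does, though that remains unproven. The team could discard good tissue, or diagnose neuronal loss. Since heating is already an attempt at opening the site, the microbiologists' change of probe is the better lead.

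Which probe works has to be learned from equally old tissue, because neither popularity nor clonality tells you. Antibody ab177487 performs well at one year but can fail from five. Mouse monoclonal Abcam ab104224 can stain after twenty. Not every laboratory sees the same pattern, so the team should test it on its oldest and newest blocks, at 1:5,000 for 18 hours at room temperature, with an anti-mouse secondary. It should also match any comparison groups for fixation time, which can weaken NeuN, Nissl and the microglial marker Iba1 while strengthening the astrocyte marker GFAP.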